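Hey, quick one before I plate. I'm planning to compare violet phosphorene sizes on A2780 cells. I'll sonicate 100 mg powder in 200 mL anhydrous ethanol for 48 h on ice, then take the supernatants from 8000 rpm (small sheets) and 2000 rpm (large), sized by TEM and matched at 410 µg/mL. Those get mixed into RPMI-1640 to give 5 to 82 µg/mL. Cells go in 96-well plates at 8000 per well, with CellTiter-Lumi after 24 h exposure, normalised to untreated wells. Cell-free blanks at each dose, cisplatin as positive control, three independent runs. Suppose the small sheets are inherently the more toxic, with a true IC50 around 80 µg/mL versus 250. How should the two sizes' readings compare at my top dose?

Liquid exfoliation leaves the sheets suspended in whatever you sonicated them in, so your 410 µg/mL supernatants are essentially neat ethanol. Getting to 82 µg/mL is only a fivefold dilution, which puts 20% ethanol on the cells. Most lines tolerate roughly 0.5 to 1% for a day, and 20% will wreck their membranes and kill them long before you read the plate.

So both sizes should read close to zero at the top dose, with no meaningful difference. Your assumed IC50s would give about 50% viability for the small sheets and roughly 75% or more for the large, but the solvent will hide that. Even 5 µg/mL carries 1.2% ethanol, and because the stocks are matched, both series get the same rising ethanol dose. You'd probably see two similar curves that mostly describe ethanol toxicity. Cell-free blanks and cisplatin won't reveal this, and normalising to untreated wells would blame the killing on the phosphorene.

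Before plating, pellet each fraction at well above the speed you used to select it, wash out the ethanol and redisperse in sterile, degassed water or medium just before use. Recheck concentration and size, since you may lose some small sheets or get aggregation. Keep residual ethanol below about 0.5% and normalise to matched vehicle wells. You should then see the size difference, though you'll need doses above 250 µg/mL to bracket the large sheets' IC50.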